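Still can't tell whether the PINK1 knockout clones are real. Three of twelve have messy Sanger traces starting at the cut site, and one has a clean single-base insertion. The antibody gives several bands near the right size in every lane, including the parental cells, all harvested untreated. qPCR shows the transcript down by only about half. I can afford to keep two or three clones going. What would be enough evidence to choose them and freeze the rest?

I'd keep clones with frameshifts on every allele and no phospho-Ser65 ubiquitin response to depolarisation. Those two results together are enough. Freeze a couple of vials of every candidate now, so you can test without risking any.

Your current blot and qPCR don't count against them. PINK1 is constantly degraded in healthy mitochondria and barely detectable untreated, so those bands are probably nonspecific. Frameshifted transcripts often escape nonsense-mediated decay in part, so a drop by half is compatible with a full knockout.

- Deconvolve the three messy traces with ICE or TIDE against a parental trace. They probably reflect different indels on different alleles. Reject clones with wild-type or in-frame alleles, and use amplicon sequencing if the result is unclear. More alleles than your line has copies suggests a mixed clone that needs recloning.
- Treat the single-base insertion as your best lead. It could be homozygous, or paired with a large deletion that removes a primer site. Either will probably be null, and a longer PCR can help distinguish them.
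- Treat those four clones and parental cells with 10 to 20 µM CCCP for three hours, alongside DMSO controls. Lyse with phosphatase inhibitors and blot for phospho-Ser65 ubiquitin. The parental smear should be absent in true knockouts, which also excludes an active truncated protein.
- Reprobe for PINK1, looking for an induced band at about 63 kDa in the parental cells only. Loss of long OPA1 confirms that the CCCP worked in every clone.

If the parental signal is weak, as it can be in lines with little Parkin, treat for longer or load a mitochondrial fraction. Alternatively, transfect GFP-Parkin and look for failure to translocate after two hours of CCCP.

Keep the insertion clone if it passes, plus one or two with different indels and normal growth. When you find a phenotype, confirm it across those clones and rescue it with PINK1 to exclude clonal and off-target effects.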